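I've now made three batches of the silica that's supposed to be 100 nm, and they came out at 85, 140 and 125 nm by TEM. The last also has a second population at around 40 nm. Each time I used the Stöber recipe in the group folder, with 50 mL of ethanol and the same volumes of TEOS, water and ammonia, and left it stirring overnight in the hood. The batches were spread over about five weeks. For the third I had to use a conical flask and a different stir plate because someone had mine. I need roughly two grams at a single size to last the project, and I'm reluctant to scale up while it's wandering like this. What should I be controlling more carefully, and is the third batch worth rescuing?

Ammonia loss from an ageing bottle and hood temperature are the likeliest causes of drift. The 40 nm population suggests a second nucleation, possibly from poorer mixing.

1. Use fresh or titrated ammonia, fresh TEOS and one lot of absolute ethanol, and seal the flask.
2. Hold everything at 25 °C in a water bath, since warmer reactions give smaller particles.
3. Keep the flask, bar and speed fixed, and add TEOS in one quick shot.

Once two batches agree, scale up. Two grams needs about 7.5 mL of TEOS at full conversion, so plan for 10 mL at unchanged ratios. Alternatively, pool small batches that match by TEM.

I'd keep batch three for practice. Repeated centrifugation would remove most small particles, but you'd still have 125 nm silica.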